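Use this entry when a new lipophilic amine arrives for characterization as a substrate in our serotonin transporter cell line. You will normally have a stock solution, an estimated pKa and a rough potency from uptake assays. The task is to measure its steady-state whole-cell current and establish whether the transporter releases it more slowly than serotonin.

Most newcomers apply the compound at pH 7.4 and time a buffer rinse. However, amine that enters the cell depresses the response and later leaks out, stretching the decay.

1. Begin with bath buffered to pH 5.5 with 10 mM MES, for serotonin too, because protonation limits entry. Keep the potassium gluconate pipette solution at pH 7.2.
2. Determine Km from five-second applications at −60 mV. Use five to ten times Km for kinetics, since excess adds to loading.
3. End the application by switching directly into 100 µM cocaine at pH 5.5 within 100 ms. This is essential because escaping amine can rebind even in acidic buffer.
4. Compare single-exponential rates with identically handled serotonin. Blocker can remove the entire difference, leaving both off-rates unresolved. Only persistent slowness supports slow release or a slow conformational step.
5. Check the procedure for each compound with buffer-only rinses and a tenfold higher concentration. It rests on few compounds, and other labs' results are mixed.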